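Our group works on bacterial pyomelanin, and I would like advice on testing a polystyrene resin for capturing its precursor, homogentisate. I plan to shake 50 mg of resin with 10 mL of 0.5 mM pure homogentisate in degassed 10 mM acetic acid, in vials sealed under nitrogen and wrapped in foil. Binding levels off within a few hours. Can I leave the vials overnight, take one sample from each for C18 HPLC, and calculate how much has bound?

A homogentisate peak measures the compound still free in solution at the moment of sampling, so it shrinks with anything that binds or destroys it. In an aerated culture near or above neutral pH, homogentisate oxidizes and goes on to form pigment. There you would have to sample at the first browning, because little may remain later.

Your solution is acidic and sealed under nitrogen, so that oxidation is shut down. There is no brief peak to catch, and your overnight endpoint is appropriate.

1. Prepare three vials with resin and three without, all from the same solution. Include one with resin and acetic acid alone to reveal anything leaching from the beads.
2. Seal them under nitrogen and shake them overnight at a constant temperature.
3. Let the resin settle, withdraw some liquid, and pass it through a 0.45 µm filter. Treat the vials without resin identically.
4. Dilute threefold in 10 mM acetic acid. Make fresh standards in the same solvent, covering the expected range.
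5. Inject 20 µL onto a C18 column (4.6 × 250 mm, 5 µm), eluting with 90% 10 mM acetic acid and 10% methanol at 1 mL/min.
6. Integrate the peak at 290 nm. It should appear near 8.7 min, but identify it from your standards. Convert the area to concentration and multiply by three for the dilution.
7. Calculate uptake as q = (C₀ − C) × V/m. Here C₀ is the concentration without resin, C is the concentration with resin, V is the liquid volume and m is the dry resin mass. Using mM, mL and g gives q in µmol/g.

Report the mean and spread with the final dissolved concentration, since uptake depends on it. To estimate the resin's maximum capacity, repeat the same overnight procedure over a range of starting concentrations.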